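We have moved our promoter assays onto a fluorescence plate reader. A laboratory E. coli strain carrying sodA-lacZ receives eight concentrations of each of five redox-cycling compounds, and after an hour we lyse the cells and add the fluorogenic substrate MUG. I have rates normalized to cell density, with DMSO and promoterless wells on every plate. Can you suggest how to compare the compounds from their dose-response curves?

Each fluorescence rate arises from a chain in which lacZ is transcribed, the message is translated, and surviving enzyme cleaves MUG. Oxidants can stimulate the first step while weakening the others. Every curve may therefore be flattened by a different amount, unnoticed by density, DMSO or promoterless controls.

The doses at which this matters are poorly established, so run two extra plates before fitting anything. On one, incubate untreated LacZ lysate with every dilution or DMSO for an hour, including compound-only blanks and adding reductant only with the substrate. On the other, dose a constitutive fusion and measure activity relative to lacZ mRNA. Fit only concentrations where neither plate shows losses beyond replicate noise.

Compare the compounds by quantitative RT-PCR of sodA and lacZ, using three independent cultures, a verified stable reference and controls without reverse transcriptase. With near-ideal amplification, fold change is 2^(ΔCt DMSO − ΔCt compound), where ΔCt is target minus reference Ct. Report matched fluorescence too, but favor RNA when they conflict.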